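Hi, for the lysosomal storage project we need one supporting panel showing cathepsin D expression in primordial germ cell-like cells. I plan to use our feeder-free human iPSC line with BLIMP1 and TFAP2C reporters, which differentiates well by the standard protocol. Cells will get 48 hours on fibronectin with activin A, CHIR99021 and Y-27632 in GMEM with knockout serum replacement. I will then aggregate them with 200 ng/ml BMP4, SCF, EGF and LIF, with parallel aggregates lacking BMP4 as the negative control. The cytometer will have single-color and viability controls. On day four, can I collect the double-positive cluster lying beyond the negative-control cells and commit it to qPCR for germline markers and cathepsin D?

Your induction follows the usual route through a mesoderm-like state, and day four is a normal time to collect these cells, so the main question is whether anything else could land in your gate.

BMP4 also induces amnion-like and trophoblast-like cells that can express TFAP2C, while activin and CHIR99021 can favor endoderm that expresses BLIMP1. Those would mostly be single-positive, however. Requiring a distinct cluster with both reporters, in a line that already differentiates well, largely excludes them, and your germline qPCR will independently test the identity of what you collected.

Aggregation and dissociation produce dying, autofluorescent cells that can appear positive in both channels. Your viability control addresses these, the single-color controls handle spillover, and the aggregates without BMP4 show the background after the same handling. Ordinary singlet gating deals with two single-positive cells stuck together. Because the line is feeder-free, there are no feeders to contribute fluorescence or RNA.

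The treatments could also affect cathepsin D itself. CHIR99021 inhibits GSK3, which can promote lysosomal gene expression, but it will have been withdrawn for four days. Y-27632, lipid-rich serum replacement and conditions inside the aggregate might also shift transcript levels. That would matter if you were attributing a quantitative difference to germline identity or inferring enzyme activity. Your panel only needs to show expression in these cells under standard culture conditions, and such shifts would not undermine that.

I see little risk of a misleading panel here. Go ahead and sort the live, single, double-positive cells on day four and commit them to qPCR as planned.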